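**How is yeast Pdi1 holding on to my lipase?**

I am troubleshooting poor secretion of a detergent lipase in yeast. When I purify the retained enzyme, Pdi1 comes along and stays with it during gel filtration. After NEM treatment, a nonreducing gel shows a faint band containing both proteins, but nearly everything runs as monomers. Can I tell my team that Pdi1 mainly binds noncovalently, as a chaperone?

**Best answer**

That conclusion could count complexes that broke in your sample buffer as never having been linked. Each Pdi1 active site has a second, resolving cysteine. If buried, it may escape NEM and cleave the intermolecular disulfide during unfolding, making linkage look severalfold too low regardless of NEM dose.

First measure the Pdi1:lipase molar ratio on a reducing gel. Then replace each resolving cysteine with alanine, one at a time. Give wild-type and mutant complexes 20 mM NEM for 10 minutes at room temperature, followed by nonreducing SDS buffer and 5 minutes at 95°C. With equal loads, linkage is 1 − (nonreduced lipase monomer ÷ reduced lipase monomer).

A ratio near 1:1 plus much greater linkage in a mutant points to bond loss, provided its adduct migrates like the original. Present your wild-type figure as a minimum, with both checks beside it, because the mutant can also prolong a fleeting bond. This explanation is inferred from other PDI complexes, so let those controls decide whether it fits your lipase.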